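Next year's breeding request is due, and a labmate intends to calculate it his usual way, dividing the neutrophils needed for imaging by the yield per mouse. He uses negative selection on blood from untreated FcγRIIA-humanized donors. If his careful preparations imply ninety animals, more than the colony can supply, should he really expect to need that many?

He may need fewer. Platelet depletion can double or triple yield in these mice, though evidence is scant and the mechanism uncertain. Have him check neutrophil recovery and platelet attachment with Ly6G and CD41. If attachment is common, a reasonable first attempt is 2 µg/g intravenous anti-GPIbα a day before bleeding, alongside isotype controls. He must verify depletion above 90% and watch for shock, thrombosis and bleeding. If yield improves with activation and imaging results unaffected, he should budget from that measured yield, leaving room for extra variability.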